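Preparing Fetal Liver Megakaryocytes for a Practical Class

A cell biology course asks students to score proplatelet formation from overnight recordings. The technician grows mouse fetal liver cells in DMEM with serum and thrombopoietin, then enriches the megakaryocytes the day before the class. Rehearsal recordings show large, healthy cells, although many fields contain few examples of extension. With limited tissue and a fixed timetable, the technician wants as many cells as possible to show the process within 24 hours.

The usual approach is to put enriched cells back into growth medium, but the serum that supported their maturation now lowers the proplatelet yield. A megakaryocyte matures through repeated endomitotic cycles, whereas it forms proplatelets almost only in G1. Taking serum away appears to hold the mature cell in that phase. Growth and observation therefore call for different media.

1. Grow the cells for three to four days in DMEM with 10% serum and 50 ng/mL thrombopoietin. Do not starve them early, as this could restrict polyploidization. If marrow is substituted for fetal liver, add 100 U/mL hirudin.
2. Collect the megakaryocytes on an albumin gradient and give them a gentle, serum-free wash.
3. Transfer them at once to warm DMEM without serum. This is the step that matters most, and even marrow cells can now do without hirudin. The value of thrombopoietin at this stage is unsettled, so keep it equal in any dishes being compared.
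4. Record an image every hour for 24 hours. Have students calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.
5. Verify that the scored extensions are beaded and stain for tubulin. Track viability and cell numbers too, since the disappearance of round cells can mimic an improvement.

Support for the switch comes from a single laboratory, and experience elsewhere is mixed. Before term begins, divide three or more independent preparations between complete and serum-free medium to measure the local gain. Spare dishes can show whether starvation is taking effect: look for brighter cyclin D1 staining at three hours and more cells with clustered, pericentrin-positive centrosomes at four. Ki67 positivity may rise, so its persistence does not indicate failure.

Show the class a serum-containing dish as well, because starved cells make smaller and more numerous tips. Students should also understand that the count says nothing about whether any released platelets are functional.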